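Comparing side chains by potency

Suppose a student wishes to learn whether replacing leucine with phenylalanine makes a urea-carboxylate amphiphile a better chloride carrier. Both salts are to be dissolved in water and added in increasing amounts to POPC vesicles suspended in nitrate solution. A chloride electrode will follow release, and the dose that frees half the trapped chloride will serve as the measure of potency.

Water stocks could leave nothing to compare. Both salts transport modestly in this assay when delivered in DMSO, whereas delivery in plain water is reported to yield no significant efflux. An aqueous negative therefore requires a DMSO retest.

As laboratories' findings conflict, the student should first try one salt from DMSO, water and 95:5 water/ethanol on the same vesicles. Unless an aqueous stock proves equally good, both curves should be measured from 5 mM DMSO stocks, working upward from 10 mol%, with volume-matched blanks and the stock solvent and concentration stated.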